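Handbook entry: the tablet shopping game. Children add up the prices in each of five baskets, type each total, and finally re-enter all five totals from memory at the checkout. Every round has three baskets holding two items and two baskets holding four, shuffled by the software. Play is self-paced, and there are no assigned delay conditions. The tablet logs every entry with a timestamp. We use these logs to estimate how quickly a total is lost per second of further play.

Long waits in these logs arise when the big baskets are still to come, which usually means the current basket was small. Children retain one-step totals better than multi-step totals at the same position, although a basket's own addition is no part of its total's wait. A raw curve of recall against seconds therefore understates forgetting.

1. Mark recall against the typed total, because adding errors are not memory failures.
2. Add up solution times for later baskets only, because holding starts once a total exists.
3. Fit logit(probability correct) = child intercept + categorical position + session + b × own basket is big + d × later seconds. This step matters most, because b keeps the big-basket cost out of the rate d.
4. Remove b and refit, because a flatter or positive d points to masking.
5. Examine positions and sessions before pooling, because order effects can vary.
6. In future versions, draw basket sizes independently, because a fixed mix ties earlier, own and later sizes together.

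Describe d as loss from time and interference combined.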